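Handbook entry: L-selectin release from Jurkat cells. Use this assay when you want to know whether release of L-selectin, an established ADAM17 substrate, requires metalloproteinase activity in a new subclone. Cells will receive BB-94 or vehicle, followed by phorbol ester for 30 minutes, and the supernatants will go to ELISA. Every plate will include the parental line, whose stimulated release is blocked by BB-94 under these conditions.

Use the inhibitor as the first test. Inhibitor screens can mislead for FAS released over days by resting primary human vascular smooth muscle cells, where drugs do little but ADAM17 knockdown lowers release. This assay measures acute, phorbol-driven shedding of a known substrate with a control for drug activity, so it needs no preliminary knockdown.

1. Wash the cells and dispense equal numbers, so that previously released L-selectin and cell density do not distort the comparison.
2. Preincubate with 10 µM BB-94 or matched solvent, so that the drug is present when shedding begins.
3. Stimulate for 30 minutes, leaving some wells unstimulated to define the baseline.
4. Pellet the cells and assay the supernatant. Check viability, because toxicity can alter release.
5. Confirm inhibition in the parental wells, which shows that the drug worked on this plate.
6. Subtract the baseline and compare drug with vehicle, to isolate the effect on stimulated release.

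BB-94 inhibits many enzymes, so report a strong, non-toxic block as metalloproteinase-dependent shedding.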